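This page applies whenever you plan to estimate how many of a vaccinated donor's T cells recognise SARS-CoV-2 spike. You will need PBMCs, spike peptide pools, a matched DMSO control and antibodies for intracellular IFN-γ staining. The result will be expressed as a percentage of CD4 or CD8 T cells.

IFN-γ comes first from conventional T cells that recognise peptide. By 24 hours, most producers are bystanders, including MAIT, γδ T and NK cells, whose response relies on IFN-γ receptor signalling.

1. Stop stimulation at eight hours, because neither DMSO subtraction nor CD69 gating removes the later signal.
2. Where 24 hours is unavoidable, a workable option is to remove TCRγδ+ cells and Vα7.2+ CD161-high cells from the CD3+ population, as they can inflate the count.
3. Gate CD4 and CD8 cells, then subtract each matching DMSO percentage to correct for background.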